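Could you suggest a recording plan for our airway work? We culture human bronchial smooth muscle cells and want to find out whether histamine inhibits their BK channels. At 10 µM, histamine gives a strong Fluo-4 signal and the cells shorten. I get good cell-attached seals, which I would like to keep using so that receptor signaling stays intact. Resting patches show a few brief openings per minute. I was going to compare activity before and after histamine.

Raise cytosolic calcium with ionomycin first, and add histamine while it stays high. In your proposed comparison, histamine's calcium signal would push BK channels open and could conceal an inhibitory signal. Your patches are also too quiet to show much of a decrease. A high calcium plateau addresses both problems. Removing calcium would leave the channels quiet and might disable calcium-dependent enzymes that carry the inhibition.

1. Make the bath with 140 mM NaCl, 5.4 mM KCl, 1.8 mM CaCl2, 1 mM MgCl2, 5 mM HEPES and 10 mM glucose. Use 145 mM KCl, 1.8 mM CaCl2, 1.1 mM MgCl2 and 5 mM HEPES in the pipette. Bring both to pH 7.4.
2. Collect a cell-attached baseline at room temperature and a pipette potential of 0 mV.
3. Apply 1 µM ionomycin until activity levels off.
4. Add your histamine without withdrawing ionomycin. Budget three to five minutes per condition, and longer if consecutive stretches disagree.
5. Compute NPo = Σ(j × t_j)/T, with t_j the time during which j channels are open and T the record length. Report inhibition as 1 − NPo(histamine plus ionomycin)/NPo(ionomycin).
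6. Image cells through the same sequence to verify that histamine no longer raises calcium, making sure your dye is not saturated.
7. Interleave histamine-only recordings, and measure rundown with ionomycin plus vehicle. Track single-channel amplitude, because the cell's voltage can drift.
8. In other cells, apply an H1 antagonist before histamine. Use the antagonist-plus-ionomycin plateau as their reference, since blockers can shift activity.

This design rests on limited vascular evidence, so let your controls decide whether it transfers to airway cells. It can reveal inhibition at high calcium, although ordinarily histamine might only keep BK activity from rising.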